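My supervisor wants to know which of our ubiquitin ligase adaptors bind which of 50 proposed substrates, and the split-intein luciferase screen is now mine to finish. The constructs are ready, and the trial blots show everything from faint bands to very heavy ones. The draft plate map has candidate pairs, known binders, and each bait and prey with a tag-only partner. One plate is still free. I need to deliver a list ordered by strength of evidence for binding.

That spare plate should hold about 80 unlikely pairings, spanning dim to bright constructs and run alongside everything else. From those alone I will fit log S = α + β·log(B × P), where S is pair signal and B and P are the tag-only readings. Each candidate's score will be its observed log S minus the line's prediction, so in base ten, one means tenfold above background. Simply dividing by B × P assumes β is one. If it is well below one, division would promote my faintest proteins and bury well-expressed binders.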